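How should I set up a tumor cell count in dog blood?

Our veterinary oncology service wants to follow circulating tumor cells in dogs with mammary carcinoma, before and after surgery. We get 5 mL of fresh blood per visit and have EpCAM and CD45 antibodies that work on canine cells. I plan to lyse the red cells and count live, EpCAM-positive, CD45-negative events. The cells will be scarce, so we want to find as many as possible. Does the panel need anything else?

Best answer: It needs another way to exclude leukocytes. In people, some circulating tumor cells carry CD45, possibly acquired from leukocyte vesicles, and your gate would discard them. Whether dogs behave similarly is something you will have to check.

Give CD45 its own channel and pool leukocyte lineage markers in another. The human cocktail is CD3, CD14, CD16, CD19, CD20 and CD56. Adapt it using validated canine markers, making sure granulocytes are covered.

Gate live, nucleated singlets with generous scatter limits, then split them by lineage. Keep all lineage-negative, EpCAM-positive cells, using CD45 only to subdivide them. Sort lineage-positive, EpCAM-positive events separately, since human tumor cells can also carry CD3, CD14 or CD16. Image these, and ideally profile their copy number, before accepting or rejecting them. Inspect the CD45-positive subset for doublets too.

Add both lineage-negative subsets to the verified lineage-positive cells and divide by your 5 mL. Report each subset alongside its background in 5 mL of healthy dog blood. You will still miss clusters and EpCAM-negative cells.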